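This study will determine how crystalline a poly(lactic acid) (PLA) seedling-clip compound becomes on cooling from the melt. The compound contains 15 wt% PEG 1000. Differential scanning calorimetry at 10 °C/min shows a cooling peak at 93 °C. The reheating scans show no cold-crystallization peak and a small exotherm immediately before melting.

Most analysts would first assume α′ crystals, given the low peak and pre-melting exotherm. That risks overstating crystallinity by about 30%, because PEG permits α growth below 100 °C and the exotherm can reflect α′ formed unnoticed during reheating.

We will assign cooling crystals to α and only reheating gains to α′. We will divide cumulative cooling enthalpy per gram of PLA by 45.7 + 0.74T − 0.0011T² J/g (T in °C) and report the maximum. Because supporting evidence is limited, we will check cooled specimens by X-ray diffraction.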